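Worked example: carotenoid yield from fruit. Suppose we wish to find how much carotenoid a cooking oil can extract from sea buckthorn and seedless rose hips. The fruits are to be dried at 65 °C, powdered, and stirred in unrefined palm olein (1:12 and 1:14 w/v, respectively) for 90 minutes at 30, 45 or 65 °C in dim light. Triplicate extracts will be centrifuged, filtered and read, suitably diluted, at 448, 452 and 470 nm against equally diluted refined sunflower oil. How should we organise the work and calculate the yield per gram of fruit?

The calculation requires the blank to account for everything that absorbs apart from the fruit pigment. Refined sunflower oil could contribute some carotenoid, but refining leaves very little, and here it serves as the reference. The extraction solvent matters much more, because unrefined palm olein is rich in alpha- and beta-carotene, which absorb at all three wavelengths.

At roughly 0.5 to 0.7 mg of carotenoid per mL, the 12 to 14 mL of olein used per gram of powder brings about 6 to 10 mg. The dried fruit probably supplies only around 0.1 to 1 mg per gram. A sunflower blank leaves the palm pigment in the result, inflating the yield roughly tenfold or more. Equal dilution cannot correct this, and the spectra overlap too much for three wavelengths to separate the sources reliably.

Subtracting the palm background also leaves a small difference between large readings. Losing just 2% of the oil's pigment during stirring would remove roughly 0.1 to 0.2 mg per gram of fruit, enough to distort the temperature comparison.

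As planned, the assay would therefore mainly measure palm carotenoids. The simplest remedy is to extract with refined sunflower oil and blank against that same oil. If palm olein is required, fruit-free portions of the same lot should be stirred, centrifuged, filtered and diluted alongside the extracts at each temperature. The net yield in mg per gram of dry fruit is then ΔA × D × V × 10/(E × l × m), where ΔA is extract absorbance minus matched control absorbance, D is the dilution factor, V is the oil volume in mL, l is the path length in cm, and m is the powder mass in grams. E is the 1%, 1 cm absorption coefficient, roughly 2,500 for beta-carotene near 450 nm and best calibrated in the actual diluent. Results should be reported as beta-carotene equivalents, with HPLC of fruit-specific pigments if the difference is too small to resolve.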